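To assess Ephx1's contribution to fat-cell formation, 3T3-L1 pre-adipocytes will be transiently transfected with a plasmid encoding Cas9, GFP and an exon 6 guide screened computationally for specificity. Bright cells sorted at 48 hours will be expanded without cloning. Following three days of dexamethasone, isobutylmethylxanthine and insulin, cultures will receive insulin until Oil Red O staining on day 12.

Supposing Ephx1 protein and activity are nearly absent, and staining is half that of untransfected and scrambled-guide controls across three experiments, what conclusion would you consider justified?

I picture a cell taking up the plasmid, making Cas9 for a few days, and then being detached, held in suspension and pushed through a sorter. It must then divide repeatedly, reach confluence and still respond to the induction cocktail. Extra passages and overgrowth can erode that ability in 3T3-L1 cells, so could handling halve the staining? It could, but scrambled-guide cells taken through the same sort and expansion share that history, and they stain like untransfected cells. The targeted cells also experience a DNA break, but that brief arrest should be long over by induction. Provided the cultures are equally confluent then and still attached at day 12, I am measuring their ability to become fat cells.

While Cas9 is present, it could also cut elsewhere, and the scrambled guide would not reproduce those mutations. Bright cells receive a high dose, which makes this worth considering. However, to halve staining, unintended edits would have to impair adipogenesis in roughly half the population or more. With no cloning, a rare damaged cell is unlikely to dominate. I would need an efficiently cut second site that also happens to matter for fat-cell formation, despite a screened guide and only transient exposure. That is possible, but much less likely than an effect of the enzyme that has demonstrably disappeared.

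I would conclude that Ephx1 loss impairs adipogenic lipid accumulation in 3T3-L1 cells, supporting a contribution to normal fat-cell formation under this protocol. The remaining staining suggests that it is not absolutely required. Oil Red O alone cannot distinguish fewer adipocytes from less lipid in each, which PPARγ staining and cell counts would help resolve. A second guide or guide-resistant rescue would strengthen the attribution, and a catalytically inactive rescue would test whether hydrolase activity is what matters, but the basic conclusion is justified as it stands.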